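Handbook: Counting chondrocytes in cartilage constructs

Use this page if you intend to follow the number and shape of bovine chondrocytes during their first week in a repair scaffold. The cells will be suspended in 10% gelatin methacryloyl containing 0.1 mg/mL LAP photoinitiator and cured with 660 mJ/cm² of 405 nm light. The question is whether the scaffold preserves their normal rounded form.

1. Cast a pilot first. This cure kills or arrests human and mouse pancreatic stellate cells. If chondrocytes share that sensitivity, roundness could conceal death.
2. Give half the cells 5 mM N-acetylcysteine for two hours at 37 °C, then wash three times before embedding, because this antioxidant partly protects those stellate cells.
3. Compare live/dead staining, number and shape on days 1 and 7, since injured survivors can stop growing.
4. If pretreatment helps, adopt it and confirm cartilage matrix production. If both halves do equally well, embed directly.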